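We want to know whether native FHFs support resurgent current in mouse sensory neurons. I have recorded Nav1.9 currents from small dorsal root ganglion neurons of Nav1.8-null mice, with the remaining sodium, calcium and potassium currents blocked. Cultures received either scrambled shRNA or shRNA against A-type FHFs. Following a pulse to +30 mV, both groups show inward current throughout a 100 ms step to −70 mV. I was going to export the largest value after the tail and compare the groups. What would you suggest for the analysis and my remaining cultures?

Base the comparison on the first few milliseconds of repolarization. In Nav1.9, the resurgent current produced by FHFs crests at about 2 ms and then fades. Another current develops over tens of milliseconds, persists, and occurs without FHFs. Your export could select that one in both groups and hide a real knockdown effect. Using it as a baseline would also mislead you, because you would lose whatever it gained after the early peak.

Those timings describe human channels in HEK293 cells at room temperature with internal fluoride, so establish them afresh in your neurons.

1. From −120 mV, apply +30 mV for 20 ms, then repolarize for 100 ms to levels from +10 to −100 mV in 5 mV increments.
2. Superimpose normalized scrambled and knockdown traces, looking for a brief hump near −85 mV. Knockdown may be incomplete, so verify it and, if possible, record mouse Nav1.9 expressed without FHF as a further reference.
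3. Choose one measurement interval, beginning after most of the reference tail has gone and ending before the slow current emerges. Try a start at 4 ms. Expect that to miss about 20% of the peak at −70 mV, and begin sooner if your clamp and tails permit.
4. Divide the largest leak-subtracted inward current in that interval by the neuron's peak transient current near −30 mV, and multiply by 100. Leave the late current unsubtracted.
5. Lengthen repolarization to 1 s to confirm that the hump dies away while the slow current remains.
6. Report the final current separately. It is probably window current, which you can check by comparing its voltage profile with activation(V) × availability(V) × (V − Erev). Measure these curves in each group, since removing A-type FHFs may shift availability.

For a positive control, dialyze some knockdown neurons with 1 mM A-type FHF N-terminal peptide and look for the early hump.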